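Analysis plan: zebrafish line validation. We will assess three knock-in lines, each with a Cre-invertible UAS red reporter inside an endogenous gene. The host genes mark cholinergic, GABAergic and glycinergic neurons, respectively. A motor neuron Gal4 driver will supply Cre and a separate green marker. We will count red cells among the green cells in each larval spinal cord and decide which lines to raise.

Red signal requires both recombination and transcription at the insertion site, and a silent host gene may block the reporter despite Gal4. This explanation comes from limited fly evidence, so we will check it in fish.

Before counting, we will predict each line's outcome from motor neuron expression data. We expect the cholinergic insertion to label, while the others may stay dark. Red-positive fractions of green cells will be reported as minimum recombination rates. Every dark line will be retested with pan-neuronal Gal4 and Cre, and retained if other neurons label.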